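Why should a good reagent do almost nothing? Think of a fat-soluble drug that blocks a transport protein by way of the surrounding membrane. Put that protein in certain artificial lipids and it keeps working at doses that would otherwise stop it, perhaps because the drug enters those lipids badly.

Think also of an enzyme that cuts DNA well in thin sections of fixed tissue but poorly in thick ones, possibly because it cannot work its way inside. In both, what surrounds the target seems to decide how sensitive it looks.

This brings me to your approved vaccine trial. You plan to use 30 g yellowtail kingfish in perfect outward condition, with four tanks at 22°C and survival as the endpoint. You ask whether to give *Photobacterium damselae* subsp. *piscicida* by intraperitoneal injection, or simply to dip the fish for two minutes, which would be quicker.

Only the dip leaves a barrier between agent and target, and whatever stops there cannot act. Skin and mucus are probably your unfavourable lipids or thick section. So many controls could survive that you would overlook a useful vaccine.

Of the two, choose injection, which gives dose-dependent mortality. Dipping intact kingfish gives few and erratic deaths even at 10⁷ CFU/mL, so don't expect to titrate your way out. If you need immersion, seek approval for a 1–2 mm tail cut under anesthesia just beforehand, which also makes mortality depend on dose. Pilot 10⁴–10⁷ CFU/mL for 60–80% control mortality, remembering that both needle and cut may miss protection in the skin. Uninjured fish rarely pick up this infection from their companions, so mark your groups and divide each equally among all four tanks, adding wounded, sterile-bath controls to check for spread if you use the cut.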